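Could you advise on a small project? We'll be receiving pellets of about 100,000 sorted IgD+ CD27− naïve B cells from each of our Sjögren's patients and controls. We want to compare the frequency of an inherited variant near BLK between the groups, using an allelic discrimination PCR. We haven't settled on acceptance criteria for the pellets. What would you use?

You're comparing fractions named for their surface staining, and these can conceal other cells in proportions that differ with illness. Memory cells can sit in the naïve gate, especially when it's drawn computationally on sequencing data, though fluorescence sorts seem cleaner and reports are mixed. Someone comparing expression should check receptor mutations, as repeating the stain wouldn't expose them.

To distort a result, however, the hidden cells must differ in what's being measured. A donor's naïve and memory cells carry the same inherited BLK alleles, so any mixture gives the same genotype.

Use your ordinary genotyping criteria. Extract and quantify the DNA, run no-template and known-genotype controls, and accept samples that fall in clear clusters. Take the pellets as sorted, with no receptor sequencing or narrower gates.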